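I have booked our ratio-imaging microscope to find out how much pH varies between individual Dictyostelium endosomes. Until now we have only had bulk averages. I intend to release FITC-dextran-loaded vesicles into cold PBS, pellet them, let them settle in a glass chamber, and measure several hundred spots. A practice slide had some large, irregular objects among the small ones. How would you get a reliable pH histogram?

Most people would begin by excluding the large objects with a size filter. Yet those may be aggregates, and the remaining single vesicles may already have lost acid. PBS far exceeds the roughly 25 mM of monovalent ions above which both can happen, and ATP in the chamber may not reverse the loss.

Replace PBS from lysis onward with sucrose (210 mM), HEPES free acid (20 mM), K₂SO₄ and NaCl (6 mM each), and MgCl₂ and fresh dithiothreitol (1 mM each), set to pH 7.3 using Tris. Keep everything cold, clear the debris at low speed, and collect vesicles at 20,000×g for ten minutes. Mount them in that medium supplemented with 1 mM ATP and 10 mg/ml BSA. Chamber rinses need the full sucrose concentration too.

Image without delay, converting each spot's 494/450 nm excitation ratio with standards on the same optics. Finish with 2 µM nigericin to confirm a gradient.

Because reports of this salt sensitivity conflict, image a PBS preparation alongside and compare object sizes and pH distributions.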